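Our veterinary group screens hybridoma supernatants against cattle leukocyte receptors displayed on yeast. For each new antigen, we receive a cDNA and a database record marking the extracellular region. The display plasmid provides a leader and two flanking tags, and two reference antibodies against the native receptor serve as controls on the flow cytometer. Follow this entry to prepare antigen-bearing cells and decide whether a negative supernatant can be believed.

1. Before screening, build the antigen with and without any hydrophobic membrane-proximal stretch lying outside its predicted fold. The annotated region may include one, and about a dozen such residues can dim both tags and nearly eliminate conformational binding, making good hybridomas look negative.
2. Try cutting at an exon junction, but preserve the fold, its cysteines and any wanted epitopes. Leave out the native signal peptide, which can do similar harm.
3. Stain three independent inductions for both tags and both reference antibodies. Set voltages on a separate bright control, because the longer version may sit near background.
4. Divide each geometric mean by the trimmed version's value. Low ratios for both tags show poorer display, while still lower antibody ratios suggest misfolding too. Measure this for every antigen, since the evidence comes from a single protein.
5. Screen with the best version once heating has shown that reference binding depends on folding. If that binding stays weak after trimming, the fold may also be unstable, and negatives remain uninformative.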